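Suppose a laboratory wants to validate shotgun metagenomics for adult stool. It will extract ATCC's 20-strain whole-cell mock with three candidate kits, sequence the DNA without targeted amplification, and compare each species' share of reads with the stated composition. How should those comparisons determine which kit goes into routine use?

Start with where reads come from. A species with certified cell count n and genome length L has an expected read share of approximately E = nL / Σ(nL). Its observed share O also reflects the vial's actual contents, extraction, library preparation and classification. The ratio O/E combines all of these, so it cannot isolate the kit.

This ambiguity matters in 16S V4 sequencing. There, at least one lot of this mock yields excess *Bacillus* across extraction methods, sometimes five times its expected 6%, while the same methods recover the ZymoBiomics mock reasonably well. For shotgun data, that is a reason to check for a similar mismatch.

Changing kits reveals which errors depend on the kit. Changing material reveals whether a shared error carries over to another community. You therefore need both changes: extract whole-cell mocks from two suppliers, twice per kit, and calculate O/E for every species.

A severe pattern common to all kits on just one mock is poor grounds for rejecting them. Report such a pattern and provisionally adopt the kit with ratios nearest one on the other mock. If there is no such pattern, choose using both.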